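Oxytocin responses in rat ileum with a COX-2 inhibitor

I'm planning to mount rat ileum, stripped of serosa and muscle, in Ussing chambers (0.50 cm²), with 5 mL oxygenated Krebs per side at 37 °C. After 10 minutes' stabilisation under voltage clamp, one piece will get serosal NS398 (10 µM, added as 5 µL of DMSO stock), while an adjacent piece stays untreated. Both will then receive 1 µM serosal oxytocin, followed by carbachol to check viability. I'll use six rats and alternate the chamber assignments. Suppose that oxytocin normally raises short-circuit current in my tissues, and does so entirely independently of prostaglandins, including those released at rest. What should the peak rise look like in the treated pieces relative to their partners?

I'll follow the signal from the oxytocin addition to the recorded peak. The peptide crosses the remaining subepithelial tissue, activates its receptors and ultimately changes net ion transport, which the clamp reads as current. Some will be degraded or stick to the chamber, but those losses should be alike in both pieces. NS398 reduces COX-2-derived prostaglandins, and by your premise neither stimulated nor resting prostaglandins contribute to this response, so it removes nothing the signal needs.

One piece does receive DMSO while its partner does not, so I wonder whether the solvent could alter the response. Adding 5 µL to 5 mL gives 0.1%, or about 14 mM. That is a small osmotic step from a solute that crosses membranes readily, and intestinal preparations generally tolerate it well. To change the answer it would have to shift the peak beyond the usual scatter between adjacent pieces, and I would expect that to take a substantially higher concentration. Giving the partner 5 µL of DMSO is tidy, but its absence doesn't change my prediction.

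The last step is subtracting the baseline. Ten minutes is a short settling period, and NS398 could lower resting current if prostaglandins support some basal secretion. That could lower the absolute current at the peak without changing the rise. Drift should be similar in partners handled on the same schedule, and it would matter only if it were comparable to the response over the few minutes needed to peak.

I therefore expect essentially the same peak rise in treated and untreated pieces, with a paired ratio near 1 and ordinary tissue scatter. Measure each rise from that piece's own current immediately before oxytocin, and divide by 0.50 cm² to report it in µA/cm².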